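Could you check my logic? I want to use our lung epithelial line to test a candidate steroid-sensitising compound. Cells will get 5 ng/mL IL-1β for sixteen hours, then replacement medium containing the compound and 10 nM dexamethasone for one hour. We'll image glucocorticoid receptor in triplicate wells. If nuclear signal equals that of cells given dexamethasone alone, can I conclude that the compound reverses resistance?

You would be adding the remedy at the same moment as you remove the insult. Whenever those coincide, recovery may be due to the removal, since even a slowly acquired defect can depend on continued stimulation.

Your replacement medium has no IL-1β, so an inert compound should also give a normal nuclear signal, and you would credit it with a rescue.

In this line, the deficit of about 30% requires IL-1β both beforehand and alongside the steroid. Either alone does nothing detectable, for reasons still unknown. Put 5 ng/mL IL-1β into the replacement medium, and compare pretreated wells with and without your compound, matching the solvent. Claim a rescue only if the wells without compound fall to around 70% of steroid alone and the compound lifts the signal above that.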